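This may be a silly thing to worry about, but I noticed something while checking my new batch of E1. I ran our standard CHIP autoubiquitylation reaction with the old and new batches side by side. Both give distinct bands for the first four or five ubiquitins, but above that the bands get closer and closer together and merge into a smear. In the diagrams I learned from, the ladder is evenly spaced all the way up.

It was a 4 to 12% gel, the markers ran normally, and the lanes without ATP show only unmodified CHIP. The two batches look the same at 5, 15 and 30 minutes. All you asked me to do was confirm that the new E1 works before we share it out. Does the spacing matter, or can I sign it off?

You can sign it off, as that spacing is normal. Each ubiquitin adds about 8.6 kDa, but migration depends roughly on the logarithm of mass, so each addition produces a smaller shift. CHIP also carries chains on different lysines and with different linkages, which blurs the upper bands into a smear. The diagrams are simply idealised.

Your batches match at all three time points and the modification depends on ATP, which is what this check needed to show. Save the gel image with the batch record, and share the E1 as single-use aliquots stored at −80 °C, since it loses activity with repeated thawing.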